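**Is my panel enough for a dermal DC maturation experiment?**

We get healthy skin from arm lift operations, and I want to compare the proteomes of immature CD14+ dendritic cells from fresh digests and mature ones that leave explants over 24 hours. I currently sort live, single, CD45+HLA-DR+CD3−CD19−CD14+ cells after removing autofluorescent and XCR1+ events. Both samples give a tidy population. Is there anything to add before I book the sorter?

**Best answer**

Add CD1c, and collect only CD14+CD1c+ events from both sources. Your tidy digest population contains two cell types. The CD1c+ dendritic-like cells can leave an explant, whereas the CD1c− macrophages remain inside it, and your autofluorescence gate does not catch them. As things stand, macrophage proteins would appear to be lost during maturation, and dendritic proteins would appear gained simply because they are no longer diluted.

Draw the CD1c boundary from a separate fluorescence-minus-one tube for each source, keeping the dim positives because staining fades a little in culture. Make sure your collagenase spares the markers, and do a trial sort, since these cells may be too few for your usual protein input. Keep the CD1c− digest fraction too, so you can recognize macrophage contamination in your hits. Use CD80 and CD86 only to confirm maturation.

Reports from different labs conflict, so verify this with your skin. Digest an explant after migration and look for the retained CD1c− cells. Also culture each fresh subset for a day to rule out negatives acquiring CD1c.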